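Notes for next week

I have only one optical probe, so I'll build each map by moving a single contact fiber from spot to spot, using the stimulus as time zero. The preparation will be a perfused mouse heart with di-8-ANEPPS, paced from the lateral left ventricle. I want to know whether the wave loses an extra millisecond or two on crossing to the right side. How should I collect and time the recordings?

Moving one fiber around doesn't change what it sees at each stop. On the right ventricle I should often get a sharp rise with a slow shoulder above it. If I use half height, that shoulder lifts my threshold, and those spots will average about 2 ms behind electrical activation. That could be my entire finding.

So I need to save raw traces at 10 kHz, since slow sampling could smear the shoulder into the rise. Before lifting the probe, I'll look at the upstroke and log whether it has two phases.

Afterward I'll run a Savitzky–Golay derivative on every recording, left side included, and use its peak. I'll make a half-height map too. If that map is later only at the shouldered spots, I can put the difference down to my timing rule.

The derivative still leaves around 1 ms of error, which matters for my question. I'll borrow a unipolar electrode, revisit the same spots and time the steepest fall. Both optical maps go in the report, and I'll write "conduction delay" only if the electrode agrees.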